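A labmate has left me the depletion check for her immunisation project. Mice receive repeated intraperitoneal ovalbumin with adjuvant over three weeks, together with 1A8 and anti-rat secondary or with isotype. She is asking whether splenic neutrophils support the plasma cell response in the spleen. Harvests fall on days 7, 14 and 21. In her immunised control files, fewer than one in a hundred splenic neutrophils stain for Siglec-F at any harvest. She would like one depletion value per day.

Three weeks of this antibody pair makes me pause over a single value. In nasal tissue, Siglec-F+ neutrophils are a substantial population and may be depleted more steadily than Siglec-F− cells, so a total can obscure which were lost. That finding is tentative, differs among labs and needs checking in any nasal model.

Her question concerns the spleen, though, and her controls contain almost no Siglec-F+ neutrophils. Losing all of them would shift the total by less than one percent. The ordinary total count answers her question, so I'll go ahead with it.

1. On each harvest day, I'll take spleens from treated mice and identically immunised isotype controls, with naive spleens as a baseline.
2. I'll prepare every suspension the same way, record the fraction stained and add counting beads.
3. I'll stain for viability and surface markers, including CD45 and CD11b.
4. I'll then fix, permeabilise and stain for Ly6G inside the cells. Injected 1A8 masks surface Ly6G in the spleen too, and surviving cells could otherwise look absent.
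5. I'll gate live, single CD45+ CD11b+ intracellular-Ly6G+ cells as one population and convert events to neutrophils per spleen.
6. For each day, I'll work out 100 × (1 − mean count in treated spleens / mean count in that day's control spleens) and attach a confidence interval.
7. I'll send her the three values with the underlying counts and percentages, and compare each with her success threshold.

The days stay separate because depletion can fade during a long course. If counts remain low throughout, she can read her plasma cell result as the response under sustained neutrophil depletion. If they rebound, her conclusion applies only to the period when they were low. One value per day is the right report.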